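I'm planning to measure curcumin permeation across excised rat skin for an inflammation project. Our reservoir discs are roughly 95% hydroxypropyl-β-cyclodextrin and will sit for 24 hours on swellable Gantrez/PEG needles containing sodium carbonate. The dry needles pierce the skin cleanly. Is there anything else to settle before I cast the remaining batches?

Dry insertion data cannot show whether needles will survive a dissolving reservoir. Discs like yours can make Gantrez/PEG shed tips within a day, so try citric-acid-crosslinked PVA/PVP before casting more. Evidence is limited, and rat skin needs its own check. Keep both gels in skin for 24 hours under your discs, with glucose replacing cyclodextrin in controls. Then examine the arrays and unwiped sites microscopically and count missing tips. Drop any gel that breaks only with cyclodextrin, and compare curcumin delivery among the pairings that emerge complete.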